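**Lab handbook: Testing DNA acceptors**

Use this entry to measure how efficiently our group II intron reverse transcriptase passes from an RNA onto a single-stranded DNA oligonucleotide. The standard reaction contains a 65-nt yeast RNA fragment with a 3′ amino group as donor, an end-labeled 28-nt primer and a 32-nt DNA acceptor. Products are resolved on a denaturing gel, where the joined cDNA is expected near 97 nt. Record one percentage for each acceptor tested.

Identify a band's contents before counting it. The enzyme can jump to another donor's blocked end or interior, and free primer may initiate at a template end, giving about 93 nt on this donor. A band near 97 nt may therefore contain cDNAs with no acceptor. Steps 4 and 5 matter most.

1. **Run no-acceptor and primer-plus-acceptor controls beside the reaction.** Inspect the no-acceptor lane at 97 and 130 nt, since side products need not be twice the donor's length.

2. **Check annealing on a native gel.** More donor should reduce free primer, but provides more competing targets.

3. **Quantify the lane.** U is the completed, unswitched signal, including the slightly longer band from non-templated addition. Omit primer and unfinished copies, which never reached the donor's end. Divide all longer products into regions of intensity I. Do not adjust for length, because each cDNA carries one label.

4. **Excise and sequence every region.** Amplify independently of acceptor sequence so that side products remain detectable. Aim for about 100 independent reads each, for precision of roughly ten percentage points.

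5. **Classify each molecule once.** Out of all reads in a region, c is the fraction starting with a properly primed, complete donor copy, and a is the fraction where such a copy continues into acceptor. Accept a few added junction nucleotides, usually A. Record whether acceptor following a second donor copy counts.

6. **Calculate 100 × Σ(I × a) / [U + Σ(I × c)].** This credits only acceptor switches and removes directly initiated products from the denominator.

7. **Compare donor-derived signal with the no-acceptor lane.** Competition for enzyme makes agreement approximate. If both show negligible side products, intensities alone suffice for those conditions.

8. **State the limits.** Without sequencing, the longer-product fraction is an upper bound and control subtraction is approximate. The formula is unvalidated and subject to amplification or cloning bias. Evidence for mixed bands comes from one enzyme with slight primer excess, so measure the fractions for your own acceptor.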